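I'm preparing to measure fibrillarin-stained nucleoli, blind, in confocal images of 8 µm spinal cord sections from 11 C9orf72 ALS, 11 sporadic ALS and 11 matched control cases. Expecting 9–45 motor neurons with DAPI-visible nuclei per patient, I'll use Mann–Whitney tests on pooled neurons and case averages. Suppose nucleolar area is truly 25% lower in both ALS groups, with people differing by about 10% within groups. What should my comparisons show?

Your effect is large relative to the variation between people. If we set controls at 100, both ALS groups average 75, with a between-person SD of about 10. Assuming roughly 30% variation among neurons, including sectioning effects, sampling adds an error of about 10% to a case with nine neurons and 4.5% to one with 45. The groups should still sit roughly two SDs apart.

Unequal neuron counts could skew the pooled comparison, since well-preserved cases get up to five times the weight of depleted ones. However, reweighting people who differ by about 10% should move a group mean by only a few percent, far short of 25%. Your case averages also weight everyone equally, so low counts mainly cost a little precision.

Pooling does treat neurons from one person as independent, which will exaggerate significance and could make a chance difference between the ALS groups look real. It won't undermine a reduction that also appears in the case averages, which should be your primary test.

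You should see nucleolar area about 25% lower in both C9orf72 and sporadic ALS than in controls. The pooled tests should give very small p-values, and the case-average tests should very probably be significant too, typically below 0.01 with 11 per group, despite some overlap between individuals. The two ALS groups should show no convincing difference from each other at case level.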